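Picture a bottle of sewage sludge, stirred for four weeks with a soluble polymer. Dissolved carbon disappears, and the standard test calls all of that biodegradation. Yet oxygen uptake can show that the microbes ate far less. The remainder probably stuck to sludge or glass.

Now picture iron oxide nanoparticles treated with warm citric acid. The acid etches them, and an iron assay counts the dissolved metal along with the surviving particles, exaggerating their mass. In each case, several things feed one number, and we attribute it to only one.

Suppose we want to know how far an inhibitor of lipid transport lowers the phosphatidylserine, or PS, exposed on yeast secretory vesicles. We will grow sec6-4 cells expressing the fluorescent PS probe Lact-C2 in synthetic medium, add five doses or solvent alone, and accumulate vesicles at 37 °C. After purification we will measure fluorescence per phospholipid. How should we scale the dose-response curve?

Ask yourselves whether all that light reports one thing. Whatever else contributes will stay behind as the target vanishes, so the exaggeration is worst where the target is scarcest. Exposed PS corresponds to the carbon really eaten, or the iron really in particles. Any other signal puts a floor under our curve, and complete inhibition would look partial.

Those other fields can switch to a more selective measurement. We will keep ours and measure the floor. Vesicles with no PS do fluoresce in this assay, and nobody knows why. The level depends on the medium, provisionally about two-thirds of normal in synthetic medium. A curve that falls by just a third may therefore have reached zero exposure.

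So, beside every dose series, grow a PS-free sec6-4 cho1Δ strain with the same probe in the same medium. It needs about 1 mM ethanolamine, so supplement every flask. Check that its signal lies clearly below the solvent control, and then plot (treated − PS-free)/(solvent control − PS-free).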